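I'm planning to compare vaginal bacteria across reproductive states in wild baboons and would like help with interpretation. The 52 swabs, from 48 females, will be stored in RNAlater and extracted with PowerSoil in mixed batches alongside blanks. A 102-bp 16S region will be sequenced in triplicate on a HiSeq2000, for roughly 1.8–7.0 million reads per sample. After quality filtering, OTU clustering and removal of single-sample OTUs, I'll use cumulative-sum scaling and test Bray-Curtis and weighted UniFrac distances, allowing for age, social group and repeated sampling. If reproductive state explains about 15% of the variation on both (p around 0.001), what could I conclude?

The fourfold range in depth is the first thing to weigh, since deeper libraries detect more rare OTUs and scaling does not undo that. However, even at 1.8 million reads, a taxon at 0.01% yields about 180 reads. Extra depth mainly adds taxa at around one part per million, which carry very little weight in Bray-Curtis or weighted UniFrac. To generate a 15% effect, depth would have to both track reproductive state and substantially shift the scaled abundances. That is unlikely here, and subsampling to equal depth should give much the same result.

Contamination could mimic a state effect if some states yielded very little bacterial DNA. Vaginal swabs usually carry ample bacteria, though, and the blanks would reveal reagent taxa, while mixed batches keep extraction effects from aligning with state. Contaminants would need to be abundant in the samples to matter.

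A significant distance test can also reflect unequal variability between groups as well as different average communities. An ordination and a dispersion test would show which description fits, and either would be a biological difference.

The supported conclusion is that vaginal bacterial composition is associated with reproductive state, which accounts for about 15% of the variation after allowing for age, social group and repeated sampling. Agreement with weighted UniFrac suggests that the shift involves reasonably abundant, phylogenetically distinct lineages. Because nearly all females were sampled once, this is a comparison between females. It is consistent with hormonal effects, but does not demonstrate that mechanism or changes in absolute bacterial load.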